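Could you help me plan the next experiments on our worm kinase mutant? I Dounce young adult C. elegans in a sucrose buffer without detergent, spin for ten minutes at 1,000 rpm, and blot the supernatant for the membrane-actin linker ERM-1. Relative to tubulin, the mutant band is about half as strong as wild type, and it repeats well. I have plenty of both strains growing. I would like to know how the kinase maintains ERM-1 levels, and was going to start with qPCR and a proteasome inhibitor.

The usual approach treats the supernatant as the whole worm, but your clearing spin is a fractionation. Even at 1,000 rpm, plasma membrane and its bound proteins can sediment, and the share can depend on genotype. That alone can mimic a twofold loss. Repeats reproduce the bias, and tubulin cannot report where ERM-1 went. I would proceed as follows.

1. Measure the total first, because this decides whether there is any loss to explain. Boil about 100 adults of each strain in 60 µl of SDS lysis and sample buffer. Load about 25 worms' worth per lane without clearing.
2. Homogenize matched animals in your sucrose buffer, checking that both strains break equally well. Save some input and immediately spin the rest as usual. Record the g-force, since rpm depends on the rotor.
3. Resuspend each pellet to the volume of its supernatant. Boil the input and both fractions in sample buffer and load equal volumes. Equal protein masses would distort the proportions.
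4. From the pellet signal P and supernatant signal S, calculate p = P/(P + S) for each strain. Confirm that P + S approximates the equivalent input.
5. If tubulin partitions alike in both strains, check that the mutant-to-control ratios satisfy: supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control).
6. If you need to resolve smaller membranes, spin the supernatant successively faster, match volumes each time, and identify the fractions with compartment markers.
7. Repeat with independent preparations, since p must be established under your own conditions.

A higher p with an undiminished total means redistribution. A lower total with unchanged p means reduced abundance, and both can happen together. Follow any shift with imaging against a membrane marker, because aggregates and unbroken tissue also sediment. Hold the qPCR and inhibitor until the total is shown to change.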